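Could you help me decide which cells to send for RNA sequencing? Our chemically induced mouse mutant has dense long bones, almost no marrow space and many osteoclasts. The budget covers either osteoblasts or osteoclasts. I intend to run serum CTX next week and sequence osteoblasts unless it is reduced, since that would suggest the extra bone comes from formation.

Find out whether the osteoclasts can resorb before spending the budget. Your rule would select osteoblasts in globally Snx10-deficient mice, whose CTX can run to about 2.5 times normal despite almost no mineral resorption in culture. Your line could behave similarly. A correction for TRAcP 5b is also doubtful, because the same fault might suppress its secretion.

Take serum for CTX and spleens from about six mutants and six wild-type littermates. Use spleen in both groups because your mutants have so little marrow. Seed equal precursor numbers on bone slices, differentiate them, and divide the excavated volume by the osteoclast count. Start again if the controls hardly dig. There has been no formal comparison of this assay's diagnostic accuracy with that of CTX, but it directly tests the cells you might sequence.

If mutant pits look normal, review CTX together with histology before choosing osteoblasts, as resorption might still fail inside the mouse. If mutant osteoclasts develop but excavate little, sequence osteoclasts regardless of the serum result.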